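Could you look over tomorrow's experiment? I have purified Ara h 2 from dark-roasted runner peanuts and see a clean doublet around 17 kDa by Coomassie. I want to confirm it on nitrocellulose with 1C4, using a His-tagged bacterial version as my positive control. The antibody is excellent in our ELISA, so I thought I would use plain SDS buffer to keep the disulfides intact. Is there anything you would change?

Yes, add DTT. Without reduction, 1C4 can leave your roasted-peanut lane completely blank while the bacterial control develops normally, and you might discard a good preparation. ELISA binding doesn't show that the disulfides must survive for blotting.

Combine three parts sample with one part 4× SDS buffer containing 300 mM DTT. Give it 10 minutes at 95 °C, load 2 µg, and probe with 1C4 at 1:1,000. A doublet at 16–18 kDa supports identity. The reason for this dependence is unknown, but you can check it in your material by running an unreduced aliquot several lanes away.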